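A bacterial light reporter is supposed to tell you whether a mutation damages the signalling kinase that controls it. Badly impaired kinases can pass, because their remaining activity drives the whole response. Measuring the purified enzyme's rate exposes them.

Cold detergent extraction likewise misses weakened attachment of proteins to membrane rafts, since even loosely held protein stays insoluble. Near 20°C, weak attachment can give way while normal attachment holds. In both cases, the customary test asks too little.

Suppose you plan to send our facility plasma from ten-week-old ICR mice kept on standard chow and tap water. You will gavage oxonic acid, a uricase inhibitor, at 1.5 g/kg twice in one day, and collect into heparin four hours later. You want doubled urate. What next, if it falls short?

You too are watching an outcome that a fraction of normal function may sustain, so a large loss could go unseen. Like the damaged kinase or loosened protein, partly inhibited uricase probably still copes. Urate can stay near saline values, and you might wrongly blame your compound.

Because outcomes differ between laboratories, we recommend a pilot sampled at one, two, four and eight hours. Increase the enzyme's workload with the precursor inosine, 1.5 g/kg in each dose, keeping saline and single-compound groups. Budget for only about 120 µM from the combination. Alternatively, pilot oral inhibitor alone at 250 mg/kg daily for seven days, which can raise urate in Kunming mice, and examine the kidneys, since injury can come with it.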